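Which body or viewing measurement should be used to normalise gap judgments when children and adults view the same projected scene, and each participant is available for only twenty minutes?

Use shoulder width, since it determines whether each person fits. Divide the 50% passability threshold by it, expressing gaps at their simulated size.

1. Measure across the widest part of the deltoids twice, with arms relaxed, and record standing eye height in the shoes worn. Allow three minutes.
2. Set the virtual camera to each person's eye height and actual viewing distance, because an adult viewpoint distorts the scale for children.
3. After brief practice, run 60 to 80 trials in two interleaved staircases with a break, asking whether they could walk through without turning.

Eye height is the better divisor if you are manipulating floor or camera height to test what visual information people use. In that case, have them mark their perceived eye level in each scene, since it can differ from the camera's, and report ratios using both heights above the floor. If everyone must share one fixed image, keep shoulder width and use a platform to bring children's eyes to the correct viewpoint.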